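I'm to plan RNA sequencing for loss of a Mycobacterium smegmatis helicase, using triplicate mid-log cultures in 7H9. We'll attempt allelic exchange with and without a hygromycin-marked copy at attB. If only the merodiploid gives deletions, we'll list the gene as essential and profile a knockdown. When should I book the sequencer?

That decision treats "never recovered" as "can't grow". When an outcome takes several successes, its absence doesn't tell me which was lacking. I remember that yeast with a correctly repaired nutritional gene can still fail on selective plates, for reasons unknown, so their repair goes uncounted. Our null might similarly be lost during recombination, competition or sucrose selection, and we'd mislabel the gene and forgo a clean mutant.

A merodiploid-only deletion may be perfectly viable, so I'll book after one more transformation. The deleted strain gets an empty kanamycin-marked attB vector, with equal gene-carrying vector in parallel. I'll select kanamycin alone, allow for slow growers, screen for hygromycin sensitivity and confirm by PCR and Southern blot. If both swap readily, we profile the null. If only the control does, we profile the knockdown.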